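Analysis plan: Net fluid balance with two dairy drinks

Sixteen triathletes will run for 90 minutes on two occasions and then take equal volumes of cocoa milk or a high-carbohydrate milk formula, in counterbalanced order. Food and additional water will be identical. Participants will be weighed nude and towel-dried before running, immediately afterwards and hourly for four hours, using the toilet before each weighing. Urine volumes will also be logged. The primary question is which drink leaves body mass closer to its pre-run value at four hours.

Net fluid balance will be estimated as nude body mass at each time point minus pre-run nude body mass, taking 1 kg as approximately 1 litre.

We considered whether bowel losses require an adjustment. Milk drinks are incompletely absorbed after prolonged running, and some athletes get diarrhoea. This matters when retention is calculated from intake and urine alone, because water passed in stool is then credited to the body. A drink could appear to win simply by losing its water through a different route.

Our outcome comes from the scales. Any stool passed before a weighing already appears as lost mass, just as urine does. Subtracting it again would count the same loss twice and unfairly penalise whichever drink produced more. Urine volumes will be presented descriptively and will not determine the ranking.

For each participant, we will calculate the difference between drinks in four-hour balance. We will report the mean paired difference and its 95% confidence interval, and rank the drinks on that basis with no stool adjustment.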